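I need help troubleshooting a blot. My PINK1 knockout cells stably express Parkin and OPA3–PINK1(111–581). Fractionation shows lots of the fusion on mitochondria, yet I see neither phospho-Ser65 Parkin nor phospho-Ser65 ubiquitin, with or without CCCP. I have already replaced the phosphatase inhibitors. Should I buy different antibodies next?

The OPA3 segment is what stands out, because it anchors PINK1 directly in the outer membrane. Activation probably requires engagement with the TOM import complex, which this route skips. Your blanks may well be correct, even though similar fusions have been reported to recruit Parkin.

Before ordering antibodies, replace OPA3 with the HSP60 presequence. Leave the PINK1 boundaries alone, as the predicted helix beginning at Ile111 needs to pack against the C-terminal extension. Compare both fusions with wild type and kinase-inactive D384A at controlled expression. Use vehicle or 10 µM CCCP for three hours, checking OPA1 cleavage for depolarization and basal PINK1 cleavage for import.

Quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-ubiquitin individually against a mitochondrial loading control, setting depolarized wild type to one. If wild type and the HSP60 fusion respond, your reagents work and the anchor is responsible. If wild type is also blank, troubleshoot the assay.

Laboratories disagree about anchored PINK1, and a blank blot cannot exclude weak activity. Check yours by varying expression while scoring both phosphorylation and Parkin recruitment.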